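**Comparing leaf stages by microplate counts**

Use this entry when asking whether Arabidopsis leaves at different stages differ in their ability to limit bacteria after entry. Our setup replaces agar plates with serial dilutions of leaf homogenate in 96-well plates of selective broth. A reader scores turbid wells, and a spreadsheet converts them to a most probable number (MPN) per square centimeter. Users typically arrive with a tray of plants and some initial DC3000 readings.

Most people begin by comparing wild-type DC3000 loads and treating a tie as equal resistance. However, wild type can tie across stages while a coronatine-deficient (cor−) mutant grows better in young leaves. Suppression of salicylic acid defenses by coronatine is the suspected reason, and changing the counting instrument does not remove it.

1. **Always infiltrate both the stock cor− strain and its parent.** This matters most. The mutant provides the main resistance comparison, and the parent shows whether masking occurs. Experience differs between laboratories, so confirm it locally.
2. **Use short-day plants aged five to seven weeks.** Take both stages from each plant, beyond leaf ten, to avoid confounding by plant or juvenile identity.
3. **Stage leaves strictly.** Young means that over half the area is still dividing, as shown by a cyclin B1 reporter. Mature means full-sized with no senescence. Merely expanding leaves blur the contrast.
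4. **Deliver each strain by syringe at OD600 0.0002 in 10 mM MgCl₂.** Compare day-zero loads, since unequal delivery can imitate unequal growth.
5. **Harvest at 48 hours.** Take eight samples per stage and strain, each combining four discs from separate leaves to average out leaf variation. Complete three independent experiments. MPN estimates are coarse, so use a pilot to see whether you need more replicates.
6. **Compute D = young mean log₁₀ MPN/cm² − mature mean log₁₀ MPN/cm².** Give each strain's confidence interval and test stage × strain, which directly asks whether the gaps differ. Positive D for cor− with D near zero for the parent indicates mature-leaf resistance that wild type overcomes.
7. **Measure PR1 transcripts 24 hours after a water or 50 µM benzothiadiazole spray.** This salicylic acid analogue provides a check without bacteria, and mature leaves should respond more.
8. **Limit the claim.** The age effect can survive in npr1 mutants, so NPR1 signaling is not a complete explanation. For questions about susceptibility to wild-type DC3000 itself, use its counts.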